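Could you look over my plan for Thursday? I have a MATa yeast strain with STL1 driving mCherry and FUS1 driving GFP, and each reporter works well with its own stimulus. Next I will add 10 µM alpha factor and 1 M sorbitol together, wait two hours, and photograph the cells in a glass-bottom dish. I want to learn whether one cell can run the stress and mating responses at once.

Replace the sorbitol with 0.75 M KCl. Although sorbitol is well tolerated alone, with that much pheromone you could lose about a third of your cells, against roughly one in twenty with KCl. Dead cells stop making GFP and can glow red, so they would seem to have chosen the stress response. Those proportions may differ in your strain, so stain untreated, singly treated, and doubly treated samples with 0.01% methylene blue at two hours. Exclude dead cells without relying on either reporter, and report how many you removed.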